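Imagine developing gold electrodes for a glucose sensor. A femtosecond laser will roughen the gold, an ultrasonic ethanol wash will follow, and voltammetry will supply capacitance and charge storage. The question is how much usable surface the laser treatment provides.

In a sweep at rate v, the charging current is i = Cv. Capacitance C is approximately cA, where c is capacitance per unit area and A is the wetted area. Both factors describe the electrode after washing. One final measurement therefore cannot separate the laser's contribution from the wash's.

That distinction matters on Pt-10Ir textured near 10 J/cm². There, one minute of ethanol sonication removes fragments up to about 10 µm from a surface that goes on looking well textured, and CO₂ snow preserves more capacitance. Gold needs its own test.

To isolate cleaning, hold the laser settings fixed for six electrodes, sonicating three and snow-spraying three. To detect loss, compare electron micrographs of the same sites before and after cleaning, looking for absent micron-scale features. To assess stability, image those sites again after 45 voltammetry cycles in saline.

The outcome tells you which treatment does better, but not why C differs, and equal results may reflect equal damage. Select snow if more texture, capacitance or charge storage survives with comparable stability. Failing that, retain sonication.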